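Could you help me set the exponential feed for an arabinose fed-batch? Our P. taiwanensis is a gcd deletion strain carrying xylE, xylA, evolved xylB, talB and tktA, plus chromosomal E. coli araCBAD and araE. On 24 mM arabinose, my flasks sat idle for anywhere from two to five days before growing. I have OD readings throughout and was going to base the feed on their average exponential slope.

Hold off, because those slopes may belong to mutants. In your background, even one natively regulated copy of araE impairs arabinose growth, whereas araCBAD alone works well. Before adding transport or raising expression, rebuild from the unevolved parent without araE or its promoter. Other labs report mixed outcomes, so compare independent clones of both designs, recording lag separately from the slope of ln(OD) against time. Retest and sequence colonies from your late flasks, looking for disrupted araE. Once the rebuild matches those isolates in lag and rate, set the feed below its maximum growth rate.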